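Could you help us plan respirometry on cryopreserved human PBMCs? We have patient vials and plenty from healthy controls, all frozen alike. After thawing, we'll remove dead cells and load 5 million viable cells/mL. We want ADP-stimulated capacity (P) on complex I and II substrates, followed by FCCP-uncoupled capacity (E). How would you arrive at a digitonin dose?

Most people would ask about death on thawing, which your cleanup and viable count already address. I am more interested in the fact that the reagent admitting your substrates stays present through every later measurement. A calibration that stops early cannot tell you whether the amount is tolerable to the end.

The conventional digitonin titration with succinate and ADP stops before uncoupling. In fresh PBMCs it is biphasic, and its maximum overshoots the useful dose, leaving E below P. Why remains unknown. I suspect thawed cells do this too, perhaps at lower doses, which could give your patients a spurious defect.

Settle it with control vials, thawed on the study's schedule. Fresh cells usually need 3–6 µg/million, so try single doses from 1 to 6 in separate chambers. Wait about 15 minutes, measure P, and titrate FCCP without oligomycin. Insufficient digitonin should restrict P, and excess should erode E before both decline. Look for the dose with E close to P and both high, and reject any at which they agree only because both have dropped.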